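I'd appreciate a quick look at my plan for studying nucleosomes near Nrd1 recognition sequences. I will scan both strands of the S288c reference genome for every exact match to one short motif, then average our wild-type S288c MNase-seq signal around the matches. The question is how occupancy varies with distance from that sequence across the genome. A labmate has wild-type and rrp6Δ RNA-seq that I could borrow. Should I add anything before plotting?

Go ahead and average over all the matches, with no need to borrow the RNA-seq.

Extra sorting matters when a list was inferred from a measured response and some members fail to show that response again. The array catalogue of cryptic unstable transcripts is such a case, since the entries that rrp6Δ RNA-seq does not recover contribute most of its 3′ nucleosome dip. Your set is defined by an exact sequence in the reference genome. Every match belongs by definition, and there is no expression response to verify. Filtering on RNA accumulation would change the question you are asking.

Use the same genome build for the scan and the read alignment. Centre a window on each match, with 500 bp being a reasonable width, and flip those on the minus strand. Scale the occupancy track for sequencing depth and take the mean at each position. Since nuclease digestion has sequence preferences, a naked-DNA digest is a useful ordinary control if you can get one. Report the full-set curve as average occupancy around the motif.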